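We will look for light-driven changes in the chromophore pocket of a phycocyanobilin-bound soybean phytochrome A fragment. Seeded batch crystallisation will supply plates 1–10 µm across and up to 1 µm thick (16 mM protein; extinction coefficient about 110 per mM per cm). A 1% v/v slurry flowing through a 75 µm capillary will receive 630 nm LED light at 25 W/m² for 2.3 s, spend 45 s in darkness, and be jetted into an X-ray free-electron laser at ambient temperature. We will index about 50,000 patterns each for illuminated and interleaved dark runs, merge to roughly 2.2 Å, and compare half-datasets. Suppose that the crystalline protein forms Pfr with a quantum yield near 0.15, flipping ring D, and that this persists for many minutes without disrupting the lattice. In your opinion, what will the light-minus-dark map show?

The signal depends on how many photons reach the chromophores and how much product survives until diffraction. At 630 nm, 25 W/m² for 2.3 s delivers about 1.8 × 10¹⁶ photons per cm². The stated extinction coefficient corresponds to a cross-section of about 4 × 10⁻¹⁶ cm², so an unshaded molecule absorbs roughly eight photons. With a quantum yield of 0.15, that would convert about two thirds of the protein.

Shading could reduce this, given the high chromophore concentration. However, 16 mM gives an absorbance of only 0.18 per micrometre, so even the thickest plate transmits about two thirds of the light face-on. Edge-on plates fare worse, but they are a minority and can tumble. The 1% slurry has an absorbance of only about 0.13 across the whole capillary. Together these effects lower the average dose by roughly a third, whereas nearly a tenfold loss would be needed to make conversion marginal.

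Once formed, Pfr can absorb red light and return to Pr. Its weaker absorption at 630 nm makes this a modest loss that limits complete conversion. Allowing for this, shading and illumination somewhat off the absorption peak, a rough estimate is 40–55% Pfr. The 45 s delay is short against a lifetime of many minutes, so nearly all of it reaches the jet, where femtosecond pulses record it before most radiation damage develops. With the lattice intact, converted crystals should index and merge alongside the rest, and 50,000 patterns per state should readily reveal that occupancy.

The map should show clear paired differences around ring D, negative at its Pr position and positive at its flipped Pfr position, probably with smaller features from the rest of the bilin and adjoining side chains and waters. These should recur in both half-datasets. Because conversion is partial, modelling Pfr will require occupancy refinement or extrapolated structure factors.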